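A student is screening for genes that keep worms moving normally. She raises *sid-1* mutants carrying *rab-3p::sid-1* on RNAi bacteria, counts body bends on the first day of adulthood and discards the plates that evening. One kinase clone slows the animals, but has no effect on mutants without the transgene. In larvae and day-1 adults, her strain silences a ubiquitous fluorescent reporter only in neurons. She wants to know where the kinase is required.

Start from what produces the phenotype. Silencing occurs in cells supplied with SID-1, so the candidate tissues are all those that responded to RNAi before scoring.

In aging experiments, that set can grow, because *rab-3* transgenes can become active in the intestine from about adult day 5. Here, scoring ends on day 1, and later expression cannot alter an earlier measurement. Her reporter test covers the entire exposure, leaving neurons as the only candidate.

She should compare body bends with empty-vector controls as usual and conclude that normal movement requires the kinase in neurons.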